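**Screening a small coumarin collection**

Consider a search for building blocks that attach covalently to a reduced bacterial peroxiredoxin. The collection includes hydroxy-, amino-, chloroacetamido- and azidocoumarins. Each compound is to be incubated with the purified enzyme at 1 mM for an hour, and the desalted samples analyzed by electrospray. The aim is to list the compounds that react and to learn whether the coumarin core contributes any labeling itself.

Most analysts would first search for each compound's expected adduct and let an azide represent the unreactive core. However, millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin within the hour, needing neither copper nor alkyne. Its adduct is assigned as having shed N₂, so a full-mass search scores it negative, while an observer who notices it may blame the core. For every aryl azide, search at compound mass minus 28.01 Da, and widen the window to include apparent sulfur loss at −32.06 Da. Score either peak as modification, and judge the core from an azide-free analogue.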